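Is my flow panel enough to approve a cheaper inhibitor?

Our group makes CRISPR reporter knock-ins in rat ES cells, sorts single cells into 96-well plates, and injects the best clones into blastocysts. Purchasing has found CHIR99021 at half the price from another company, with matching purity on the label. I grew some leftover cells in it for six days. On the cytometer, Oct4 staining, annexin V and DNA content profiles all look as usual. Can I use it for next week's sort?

Not yet, because none of those readouts counts chromosomes. Changing CHIR99021 supplier can make abnormal karyotypes twice as common, or more, in about a week without noticeably affecting proliferation or death. A routine DNA histogram will not reliably show one chromosome missing out of 42, and a sorted cell passes any such loss to its clone. The evidence is limited and your product may be fine, but you need to look directly.

Run the sort with your current inhibitor, and save some as a control. Separately, thaw a karyotyped vial and divide it between two media that are identical except for the CHIR99021 source. Carry both through three or more passages of about 48 hours. Have a colleague score around 55 G-banded spreads per arm from coded slides.

With p as the euploid fraction and n as the number of spreads, the 95% interval for the drop is approximately (p_old − p_new) ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

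Approve the cheaper product if p_new clears your injection cutoff and the upper limit is a drop you can tolerate. If the answer is unclear, score more spreads. Either way, karyotype your chosen clones before injecting them.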